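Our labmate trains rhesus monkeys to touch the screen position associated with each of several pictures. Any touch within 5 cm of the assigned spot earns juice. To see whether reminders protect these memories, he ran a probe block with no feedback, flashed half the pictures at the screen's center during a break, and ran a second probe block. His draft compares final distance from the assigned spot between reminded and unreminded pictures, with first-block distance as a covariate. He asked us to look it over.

The draft needs a score for how far each response moved between the probe blocks. A monkey that habitually touches 3 cm left of a spot still gets juice and has no reason to change. A centrally flashed picture plausibly refreshes that private version of the location. If the touch later moves to 3 cm above the spot, it has traveled more than 4 cm while its error has stayed the same. The covariate cannot reveal this, since it also ignores direction.

We recommend the following reanalysis.

First, set aside pictures whose initial error exceeds the animal's mean by more than two standard deviations, since a guess makes a useless anchor. Balance the remaining reminded and unreminded pictures on initial error.

Second, compute two distances for every final touch, each as sqrt(Δx² + Δy²). Drift runs from the first-block touch, and error runs from the assigned spot. Commit to drift as the main measure of stabilization, with error as the secondary measure of accuracy.

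Third, pool the conditions and see whether mean drift falls below mean error in most animals. This check matters especially here, because the reasoning comes from human memory. If it fails, the initial offsets may just be imprecise reaching, and he should keep error as his outcome. He must decide before looking at the reminder effect.

Fourth, subtract each monkey's mean reminded drift from its mean unreminded drift and test the differences against zero. A positive difference means reminders held responses in place.

Fifth, model the final touches as a mixture of a two-dimensional Gaussian and uniform guessing at 1/screen area, combining animals if necessary. Center the Gaussian once on the first-block touch and once on the assigned spot. For both fits, compare conditions on the share of touches more probably drawn from the Gaussian.

The paper should present both distances. Better sensitivity from drift is not firmly established, and a consistent monkey may be consistently wrong.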